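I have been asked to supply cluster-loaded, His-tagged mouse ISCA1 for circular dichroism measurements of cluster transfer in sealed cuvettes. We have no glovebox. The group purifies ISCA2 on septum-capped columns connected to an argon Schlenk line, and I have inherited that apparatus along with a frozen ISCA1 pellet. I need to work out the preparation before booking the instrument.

My first move is to halve the pellet and purify one portion under argon and the other in air, both cold and in matching buffers. The cuvettes must be oxygen-free, but that does not settle how I run the column. Neither does our success with ISCA2, since ISCA1 can fall out of solution anaerobically while retaining most of its transferable [2Fe–2S] in air. The precipitation evidence is qualitative and other groups' results vary, so I need to see for myself.

I will overlay the UV-visible spectra before looking at amounts. Oxygen can convert a cluster or move it to other cysteines, so good iron content alone would not reassure me. If the shapes differ, I default to argon and try other buffers for solubility.

If they coincide, I keep the route that recovers more cluster. That is half the moles of soluble monomer, multiplied by whichever is lower, iron or sulfide per monomer.

If argon leaves nothing usable, I need an independent reference. I would send induced and uninduced ⁵⁷Fe-labeled cells for Mössbauer analysis to learn which cluster was present before lysis.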